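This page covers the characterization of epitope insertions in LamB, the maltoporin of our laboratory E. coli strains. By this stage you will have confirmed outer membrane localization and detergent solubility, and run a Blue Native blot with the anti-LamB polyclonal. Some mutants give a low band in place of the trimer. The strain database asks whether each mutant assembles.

1. Enter "trimer not detected" initially, because polyclonals can miss complexes while displaying smaller forms.
2. Blot one extract twice, with anti-LamB and anti-tag, since either may reveal trimers. Add wild-type, null and working tagged controls to establish specificity.
3. Titrate both antibodies natively, as denaturing dilutions may be inadequate.
4. Test bilayer conductance and growth on maltodextrins, because both probes can fail.
5. Record "some assembly" for any specific trimer band. Reserve "impaired assembly or stability" for exclusively smaller forms with both probes plus correspondingly altered function.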